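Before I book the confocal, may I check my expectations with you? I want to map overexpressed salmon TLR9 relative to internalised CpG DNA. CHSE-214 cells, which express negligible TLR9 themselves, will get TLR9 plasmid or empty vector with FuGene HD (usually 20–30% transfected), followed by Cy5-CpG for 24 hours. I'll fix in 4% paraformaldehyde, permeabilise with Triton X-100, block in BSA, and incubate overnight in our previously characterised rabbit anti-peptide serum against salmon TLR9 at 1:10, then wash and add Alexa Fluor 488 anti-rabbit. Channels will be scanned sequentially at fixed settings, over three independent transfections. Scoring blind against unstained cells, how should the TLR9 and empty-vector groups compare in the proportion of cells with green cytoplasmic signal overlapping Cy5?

Let's start with what we would hope to see. With 20–30% transfection and most cells taking up Cy5-CpG over 24 hours, receptor-specific overlap could appear in at most about a quarter of the TLR9 group and almost none of the empty-vector group. That requires untransfected cells to stay below our green threshold.

Now let's put numbers on the antibody. Rabbit serum contains roughly 10 mg/ml IgG, so at 1:10 we apply about 1 mg/ml, against the 1–10 μg/ml typical of a purified primary. Perhaps a few percent or less recognises the peptide. That fraction is probably already enough to saturate the receptor, while weak binding by the remaining IgG keeps rising with concentration. Overnight, in fixed and permeabilised cells, it has ample opportunity to stain other proteins. BSA will not prevent those cross-reactions, and earlier characterisation reassures us only if it covered negative cells under these staining conditions.

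How much background would change the score? Very little, because our reference is unstained cells, which show only autofluorescence. Serum background will probably exceed that comfortably. Once the cytoplasm is broadly green, Cy5-positive endosomes will overlap it whether or not they contain TLR9. Sequential scanning prevents bleed-through, but this signal is real bound Alexa Fluor 488.

We should therefore expect similarly high proportions in both groups, probably most cells that took up CpG, well above the transfection rate. Some transfected cells may be brighter, but this yes-or-no score will hide that and will not map the receptor. Before booking, let's titrate the serum from about 1:100 to 1:2,000 on both groups, include matched pre-immune serum, and set the threshold using fully stained empty-vector cells. We want a distinct bright minority only after TLR9 transfection, and should measure overlap within those cells. If none emerges, we should affinity-purify the antibody or use tagged TLR9.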